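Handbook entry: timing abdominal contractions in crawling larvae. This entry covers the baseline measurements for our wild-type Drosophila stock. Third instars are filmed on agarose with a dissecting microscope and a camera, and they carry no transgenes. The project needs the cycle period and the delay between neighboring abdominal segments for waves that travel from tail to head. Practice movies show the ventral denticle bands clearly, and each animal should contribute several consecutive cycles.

Film these larvae crawling freely. A shortage of cycles arises when the target is backward crawling, which larvae seldom sustain beyond two waves. That job calls for a single filament of dental floss tied around the thorax and left on. Waves that travel from tail to head, however, are forward crawling, which larvae readily keep up unaided. A tie would only disturb the behavior this project needs.

1. Rinse and blot a larva, because food and droplets obscure the denticle bands.
2. Put it in a dish thinly coated with 0.8% agarose, which provides a moist, transparent surface.
3. Invert the dish so that the ventral bands face the camera.
4. Wait 30 seconds to let the animal settle after handling.
5. Record for 1–2 minutes at 30 frames per second. A forward cycle lasts about a second, so each will span roughly 30 frames.
6. Choose straight runs of three or more waves, because turning shortens one side of a segment more than the other.
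7. Measure segments A1–A7 in every frame as the distances between adjacent bands. These lengths track contraction regardless of where the animal is in the dish.
8. Find the dominant frequency f of the A7 trace. Each wave shortens A7 once, so the period is 1/f.
9. Compute each segment's multitaper coherence with A7 at f and confirm that it is significant, since phase means little without a shared rhythm.
10. Unwrap the phases to remove artificial 360-degree jumps, then divide the phase in degrees by 360f to obtain seconds.
11. Regress delay on segment number so that all segments contribute. The magnitude of the slope is the intersegmental delay.

Summarize the values per larva, because runs from one animal are not independent, and report them as spontaneous forward crawling.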